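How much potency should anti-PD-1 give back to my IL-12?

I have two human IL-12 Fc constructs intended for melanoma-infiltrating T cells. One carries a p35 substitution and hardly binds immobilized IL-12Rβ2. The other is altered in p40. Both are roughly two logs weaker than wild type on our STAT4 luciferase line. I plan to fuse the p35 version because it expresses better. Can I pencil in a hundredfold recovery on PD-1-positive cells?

You could get essentially no recovery. The amount of potency lost does not tell you how much an antibody will return. What matters most is whether the mutant has stopped binding whole cells. Your p35 construct may still dock through p40 and IL-12Rβ1, leaving anti-PD-1 little to contribute.

Compare both existing constructs with wild type by anti-Fc flow staining, from about 10 pM to 1 µM, on cells with both receptor chains. Correct for receptor-negative background and check activated T cells too. Favor the construct whose cell binding has collapsed but which still signals at the top doses. That is more likely to be p40, even if it expresses less well.

Next, measure recovery as EC50(isotype fusion) / EC50(anti-PD-1 fusion). Expect about one for a mutant with normal cell binding. Real recovery should require PD-1 and fade with free blocking antibody.

Few designs underpin this advice, and the failure to recover is known only from reporters. A milder p35 change might behave differently, which the same ratio would reveal.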